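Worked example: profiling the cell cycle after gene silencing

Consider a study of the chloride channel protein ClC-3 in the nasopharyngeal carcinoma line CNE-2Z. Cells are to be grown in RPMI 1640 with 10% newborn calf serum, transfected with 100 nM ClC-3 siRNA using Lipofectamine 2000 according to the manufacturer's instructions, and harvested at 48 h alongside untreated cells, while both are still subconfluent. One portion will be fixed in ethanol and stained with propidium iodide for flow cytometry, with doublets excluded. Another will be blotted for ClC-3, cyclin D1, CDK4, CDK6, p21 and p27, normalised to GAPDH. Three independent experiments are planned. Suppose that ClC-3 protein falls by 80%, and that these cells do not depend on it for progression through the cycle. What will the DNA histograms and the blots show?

Let's start with what the transfected cells receive besides the knockdown. Cationic lipid and 100 nM duplex RNA can cause stress, off-target silencing or an interferon response, and our untreated cells see neither reagent. Could that induce p21 and stall the cycle? We would need a sustained response in a sizeable fraction of cells at 48 h. Short duplexes are generally weak interferon triggers, and carcinoma lines usually tolerate the recommended lipid dose, so a shift of a few percentage points is more plausible than arrest. A non-targeting siRNA would check this.

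What about the handling? Any brief serum reduction during transfection should have worn off by harvest, and subconfluence removes crowding as a concern. Ethanol clumps cells, but we exclude doublets. Propidium iodide also binds RNA, so we include the usual RNase, although the siRNA itself contributes negligible signal.

We therefore expect nearly superimposable histograms, with a main G1 peak, similar S and G2/M fractions and little sub-G1 material. The ClC-3 band will fall to about 20% of the untreated level, while cyclin D1, CDK4, CDK6, p21 and p27 will be essentially unchanged relative to GAPDH.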